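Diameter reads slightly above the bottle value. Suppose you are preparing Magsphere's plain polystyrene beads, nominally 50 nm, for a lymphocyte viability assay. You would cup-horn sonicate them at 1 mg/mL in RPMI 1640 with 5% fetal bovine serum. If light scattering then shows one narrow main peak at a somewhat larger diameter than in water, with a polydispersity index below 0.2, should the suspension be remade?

These are the plain beads, which stay mostly single when cup-horn sonicated in this medium. The product that aggregates under that treatment is Magsphere's aminated bead of similar size, and your tube contains none. The ordinary interpretation therefore applies. Serum proteins can make individual beads look a little larger, and one narrow peak with a low polydispersity index, meaning a small spread of sizes, indicates good dispersion. Record the diameter, retain the sonication step, and dose the lymphocytes with the suspension you have.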